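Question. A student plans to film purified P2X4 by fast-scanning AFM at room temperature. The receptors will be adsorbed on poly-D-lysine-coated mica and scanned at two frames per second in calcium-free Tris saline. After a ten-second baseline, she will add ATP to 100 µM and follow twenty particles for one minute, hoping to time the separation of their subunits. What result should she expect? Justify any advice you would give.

Model answer. The experiment measures movement in a molecule that is also being stuck firmly in place. The contacts that stop a whole molecule from sliding may equally stop its parts from rearranging, and a charged support may take up an oppositely charged trigger. Either effect can give sharp pictures of a specimen that hardly responds.

Here the support is positively charged polylysine, the moving parts are the three subunits, and the trigger is negatively charged ATP. She should expect no clear change, and might wrongly decide that her protein is inactive. On this coating, P2X4 needs around 1 mM ATP and at least several minutes to become three-lobed. Restraint or ATP capture is probably responsible, although neither is established.

She should attach the receptors weakly, which allows changes to be seen within seconds. She can cover freshly cleaved, uncoated mica with 1 M KCl in 10 mM Tris-HCl, pH 8.0, for 30 minutes, rinse into imaging buffer, and adsorb the protein for about 30 minutes. After a gentle rinse, she should add 200 µM caged ATP, record a baseline, and uncage while scanning. Many particles will wander, so she should locate them in every frame and recover the detail by aligning and averaging about ten at each time point.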